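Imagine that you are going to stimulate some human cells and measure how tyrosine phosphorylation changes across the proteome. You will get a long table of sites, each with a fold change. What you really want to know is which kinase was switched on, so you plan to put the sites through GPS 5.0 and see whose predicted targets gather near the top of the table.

Those target lists are made by scoring the sequence around each site against a model for each kinase, then keeping whatever passes a threshold. One site can pass for many kinases. Now, your instinct will be to pick the toughest threshold, to get the cleanest answer. But think about what you discard. If the sites peculiar to each kinase disappear proportionally faster than the common ones, the lists converge. That is exactly what happens to human tyrosine kinases in GPS 5.0 between a 15% and a 4% false-positive rate. Even distant relatives come to resemble each other, and your winner may be just one of several kinases that fit.

Should you simply switch to 15%? You would get lists that differ more, but also more false positives, and we don't know that you would pick the right enzyme more often. So do the analysis at 15%, and do it again at 4%. Then look at the sites underneath each hit. If three kinases share them, write down three candidates.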